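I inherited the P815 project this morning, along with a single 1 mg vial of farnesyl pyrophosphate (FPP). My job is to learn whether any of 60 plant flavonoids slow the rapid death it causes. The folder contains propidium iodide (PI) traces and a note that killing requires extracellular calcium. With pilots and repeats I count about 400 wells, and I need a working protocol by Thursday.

Most people would suspend the cells in Tyrode's buffer and add FPP, since the calcium is already there. That takes around 30–60 µg/mL, or 3–6 µg per well, which my vial cannot cover. FPP can precipitate with calcium, so some would probably never reach the cells. Making the stock calcium-free would not stop that happening in the well.

What I need is FPP first and calcium afterward. In saline, that should bring the threshold down to about 9–12 µg/mL.

I will wash twice in calcium-free PBS, resuspend in 0.9% NaCl with 2.5 µg/mL PI, and dispense 100,000 cells in 80 µL. The flavonoids get 20–30 minutes, followed by a baseline reading at 531 nm excitation and 632 nm emission. Next I mix in 20 µL of 5× FPP in saline and leave it for 10 minutes, during which the signal should not move. Only then do I mix in 2 µL of 100 mM CaCl₂, for about 2 mM, with the same delay in every well. I start reading at once, repeat every 30 seconds for an hour, and divide each well by its own baseline.

Because the dose response is steep, my pilot will cover 6, 9, 12, 18 and 30 µg/mL. I will take the lowest dose that repeats well. If that is 18, then 400 wells need 720 µg, which fits.

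I also want wells with FPP alone, calcium alone, and both plus 100 µM triphenylphosphine oxide for protection. I will keep potassium low, look for precipitate under the microscope, and check protective flavonoids for calcium chelation.

I cannot be certain that order explains the saving, since Tyrode's also differs in magnesium, potassium, glucose and buffering. Running both orders in saline will test that. Any later estimate of tissue potency will need calcium present from the start.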